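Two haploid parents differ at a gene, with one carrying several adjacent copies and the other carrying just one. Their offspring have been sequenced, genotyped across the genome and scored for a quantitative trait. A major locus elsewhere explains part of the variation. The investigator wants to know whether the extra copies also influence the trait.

Let each copy add b to the trait. Offspring marker classes then differ by b times their difference in mean copies. Arrays can shrink while markers stay unchanged, so if only a fraction f of the parental difference survives, the marker effect scales by f and a scan needs roughly 1/f² times as many offspring. Yet b itself is unchanged. Therefore, measure copies in every phenotyped offspring, dividing repeat depth by single-copy flanking depth, and regress the trait on copies within each major-locus genotype, since slopes may differ. How commonly arrays change is uncertain, but your counts will show whether yours did.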